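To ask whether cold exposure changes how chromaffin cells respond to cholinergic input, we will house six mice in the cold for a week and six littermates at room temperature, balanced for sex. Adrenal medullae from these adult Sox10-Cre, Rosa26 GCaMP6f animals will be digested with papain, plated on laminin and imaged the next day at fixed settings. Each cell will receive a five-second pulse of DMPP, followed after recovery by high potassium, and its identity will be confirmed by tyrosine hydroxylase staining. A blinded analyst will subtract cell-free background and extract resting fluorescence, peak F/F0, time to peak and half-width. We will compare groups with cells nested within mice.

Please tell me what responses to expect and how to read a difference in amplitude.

Most healthy chromaffin cells should respond to DMPP with a calcium rise within seconds and a slower decay, and respond again to potassium. Cold could enhance this nicotinic response, but I would not predict the direction confidently after digestion and a night in culture.

Several possible objections are already met. Sox10-Cre also labels sustentacular glia, but tyrosine hydroxylase staining excludes them. Papain may damage receptors, but both groups receive it, and blinding and nesting deal with analyst bias and inflated sample size.

The weak point is the denominator of F/F0. If a week of sympathetic drive leaves resting calcium higher, F0 rises, and an unchanged calcium peak appears as a smaller response. Recording resting fluorescence helps, but a brighter cell might contain either more calcium or more GCaMP, and fixed settings cannot separate these. Cold could plausibly change cell size or protein content even with a Rosa26 reporter. Potassium is not an independent calibration, since its F/F0 shares the denominator and its peak depends on calcium channels that may also adapt. Large responses may additionally approach indicator saturation, hiding a real increase and broadening the half-width.

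I would keep the design and end each recording with ionomycin in high calcium, before fixation, to obtain each cell's maximal fluorescence. Express resting and peak values as fractions of that maximum alongside F/F0. A lower F/F0 with a raised calibrated baseline and an unchanged peak would indicate higher resting calcium, without showing lost cholinergic sensitivity. A calibrated peak that changes for DMPP but not potassium would point to nicotinic receptors or their coupling to depolarisation, provided neither response is near the maximum. If both peaks shift together, the likelier explanation lies in calcium entry or handling, and the result should not be described as specifically cholinergic.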